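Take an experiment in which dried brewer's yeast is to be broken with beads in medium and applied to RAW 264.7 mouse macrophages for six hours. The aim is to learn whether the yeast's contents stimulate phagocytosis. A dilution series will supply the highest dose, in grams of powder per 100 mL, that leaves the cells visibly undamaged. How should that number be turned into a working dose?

A hasty result would attribute to the yeast a limit that could depend on its preparation. In IPEC-J2 pig gut cells exposed for up to eight hours, dried Spirulina is tolerated at roughly ten to a thousand times the dose when washed before breakage. Whether yeast on macrophages follows suit is unsettled. If so, dilution alone could hide useful activity.

Split a 10% w/v suspension in isotonic medium. Wash half twice by gentle centrifugation, restore its volume and homogenise both halves identically. Titrate both extracts and the saved washes for six hours beside medium alone.

Let U and W be the unwashed and washed limits, expressed as starting powder. Let r be washed-extract protein divided by unwashed-extract protein, each corrected for a medium blank. Delivered material is proportional to dose times content, so:

Gain at matched content = (W/U) × r.

If washing merely discards material, W equals U/r and the gain is one. In that case, skip washing. If the gain clearly exceeds one and you need higher doses, confirm that washed extract stimulates phagocytosis, report both limits and work at W/2.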